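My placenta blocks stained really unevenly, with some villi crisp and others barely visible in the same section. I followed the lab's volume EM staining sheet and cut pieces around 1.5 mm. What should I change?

I'd first cut smaller, looser pieces, about 0.5 mm thick, or tease out small sprigs of villi. Many volume EM protocols stain evenly to only about 200 µm, and packed villi with blood fixed between them leave some branches bathed in reagent and others shielded.

Rinse the fresh tissue gently in buffered saline to clear maternal blood, then fix promptly in 2.5% glutaraldehyde and 2% formaldehyde in 0.1 M cacodylate, overnight at 4 °C. Stain on a rotator in at least twenty tissue volumes of solution, keeping the pieces separate and submerged. If you use agarose for support, add it after staining.

The quickest check is a low magnification image of a whole existing block face. If the pale villi are central or clumped together, access is the problem. In that case, also check whether your sheet premixes osmium and ferrocyanide, which penetrates poorly. Switch to the Hua sequence of 2% buffered osmium for 90 minutes, followed without rinsing by 2.5% ferrocyanide for 90 minutes. Then continue with thiocarbohydrazide, second osmium, uranyl acetate and lead aspartate, washing well between them.

If the pale villi are scattered regardless of depth and have swollen mitochondria or vacuolated, lifting trophoblast, suspect damage before fixation. Aim to fix within ten minutes or so of delivery, avoid infarcted areas and hold the tissue only by the stem villi. Occasional ghostlike villi encased in fibrin probably degenerated before delivery, and staining won't rescue them.

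If contrast changes with scan speed, or isolated villi show streaks and distortion, the empty resin around them is probably charging in the SEM. Improvement after carbon coating the face supports this. Ground the block with silver epoxy and use focal charge compensation or a lower dose.

Try a few small pieces with each osmium sequence before committing valuable tissue. Your current blocks may still give useful TEM or array tomography images if you stain the sections with uranyl acetate and lead citrate.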